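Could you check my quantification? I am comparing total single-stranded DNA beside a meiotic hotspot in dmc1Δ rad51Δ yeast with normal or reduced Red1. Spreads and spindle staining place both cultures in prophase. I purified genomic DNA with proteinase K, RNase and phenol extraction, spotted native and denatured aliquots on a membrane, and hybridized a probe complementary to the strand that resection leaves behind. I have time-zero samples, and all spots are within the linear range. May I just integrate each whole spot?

Yes, you may. Summed signal misleads in low-Red1 strains when it comes from RPA staining of spreads, where protein clumps in DAPI-poor regions add fluorescence unrelated to resection. Your signal comes from a probe pairing with purified DNA, so those clumps cannot contribute.

Integrate each spot and subtract membrane background. Divide the native value by its denatured partner, adjusting for any difference in the amount loaded, and subtract the time-zero ratio. Compare that figure across independent cultures of the two strains. It gives the relative amount of single-stranded DNA at your probe.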